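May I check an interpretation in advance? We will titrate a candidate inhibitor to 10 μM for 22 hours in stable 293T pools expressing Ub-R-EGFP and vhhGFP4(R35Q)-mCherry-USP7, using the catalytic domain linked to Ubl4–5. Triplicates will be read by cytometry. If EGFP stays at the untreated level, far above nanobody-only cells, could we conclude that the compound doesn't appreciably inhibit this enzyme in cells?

An unmoving signal from a tethered enzyme gives me pause, since an attached mass can protect its partner without doing any chemistry, and an enzyme-free control won't show it. With ordinary vhhGFP4, inactive USP7 keeps this reporter nearly fully stabilized, concealing even potent inhibition.

That requires a tight hold, though, and your nanobody carries R35Q. In these cells, with this USP7 construct, the weakened tether makes rescue depend on catalysis, so blocking the enzyme would lower EGFP.

So yes, run it as planned and normalize to untreated cells. If the curve is flat, report no detectable cellular inhibition of this construct up to 10 μM over 22 hours.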